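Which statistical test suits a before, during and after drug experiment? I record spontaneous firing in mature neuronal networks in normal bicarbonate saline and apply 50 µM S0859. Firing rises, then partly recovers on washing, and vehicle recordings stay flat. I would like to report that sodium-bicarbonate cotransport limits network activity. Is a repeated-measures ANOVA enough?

A significant ANOVA could lead you to credit the transporter for what is really a loss of synaptic inhibition. Within minutes, your concentration of S0859 can shut down postsynaptic GABA-A responses while excitation through glutamate receptors continues. Mature networks would then be expected to fire more. Flat vehicle traces and recovery on washing fit either explanation.

This action has only been described in limited culture work, so check your preparation. With tetrodotoxin in the bath, deliver isoguvacine locally before, during and after your usual treatment. Use a whole-cell pipette solution with known chloride and plenty of pH buffer, and take conductance from the slope of current against voltage. If it declines more than with vehicle, reproduce that decline with gabazine and record firing without tetrodotoxin. A comparable rise means disinhibition could be sufficient.

The transporter may still matter, but you need something like a knockdown that slows pH recovery, preserves GABA-A conductance and also raises firing. Until then, say that S0859 increased firing and that you have not separated receptor block from transport inhibition.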